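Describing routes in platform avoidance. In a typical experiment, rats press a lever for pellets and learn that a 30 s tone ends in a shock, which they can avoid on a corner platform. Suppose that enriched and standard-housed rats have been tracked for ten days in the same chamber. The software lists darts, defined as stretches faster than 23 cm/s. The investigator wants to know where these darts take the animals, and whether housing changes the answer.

Begin by restoring the track around each dart. A third of a second at threshold speed covers under 8 cm, and the rat is already moving beforehand and still slowing afterward. A lever-to-platform run can therefore register as platform-only.

Merge fragments less than 0.8 s apart, and measure counts and kinematics on these bouts. Then plot each with the preceding and following second in different colors. Assign two labels, one for the bout and one for the longer trajectory, choosing from lever, platform, both or neither. The first locates the fast movement, and the second describes its route. Movement toward safety also requires that the lever came first.

For each set of labels, model log[P(category)/P(neither)] as housing × day, with an intercept and day slope for each rat. Report both sets of predicted probabilities, since a housing difference can vanish once routes are included.

No general size for the undercount is established. Try half and double the margin, check video, and flag overlaps with shocks or other darts. Gauge incidental zone contact using equally long non-dart windows matched for rat, cue period and starting zone.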